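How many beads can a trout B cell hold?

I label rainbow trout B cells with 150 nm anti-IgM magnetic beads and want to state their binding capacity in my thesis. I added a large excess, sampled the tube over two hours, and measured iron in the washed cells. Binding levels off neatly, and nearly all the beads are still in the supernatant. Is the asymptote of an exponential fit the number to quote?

Best answer: Spin the cells down, replace the supernatant with fresh beads, and see whether loading rises again. Your asymptote could be only about half the capacity, however good the fit. One possible reason is that only a few beads carry enough well-oriented antibody to bind readily. Once those are gone, the curve flattens in a tube still full of beads, and waiting helps little.

Start with a million cells in 100 µL of cold PBS with BSA and 70,000–200,000 beads per cell. Give them 30 minutes at 4°C, mixing gently every 10 minutes, then pellet at 300 × g for 10 minutes and renew the beads. Take parallel tubes through one to five rounds, washing twice before your iron assay. Quote the level at which extra rounds stop adding beads.

Treat IgM-negative cells identically, since background builds up too. The evidence comes from human cells and one supplier's beads, so check it in trout, including a single incubation with the same total dose and time. If fresh beads add nothing, keep your original number.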